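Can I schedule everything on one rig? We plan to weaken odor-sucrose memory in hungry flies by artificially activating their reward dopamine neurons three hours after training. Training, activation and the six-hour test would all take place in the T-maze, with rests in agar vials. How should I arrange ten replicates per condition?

Best answer: You are replaying a reward signal inside the apparatus, and surroundings can govern whether a repeated reward affects memory. With real sucrose, that would upset your schedule. Sugar weakens the memory in housing-type agar vials, even for vial-trained flies, but fails in the maze or alongside a novel odor. No one knows why.

However, that restriction concerns flies encountering sugar. Yours receive direct activation of reward neurons, and the resulting memory loss doesn't share the context requirement.

Use the one rig. Stagger cohorts so that their training, three-hour and six-hour slots never collide, interleave your usual controls, and alternate the order between runs. Count two reciprocally trained sets as one replicate, and keep the activation in the maze as planned.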